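A hearing researcher would naturally assume that the synapsin promoter restricts a delivered gene to neurons. Yet in newborn gerbil cochleae it can also be active in most inner hair cells, perhaps because so much vector arrives locally. Routine thin slices catch too few of them to make this obvious.

Retinal geneticists place similar trust in 12-kb Crx-Cre to delete genes in mouse photoreceptors. It also works in brain and pigment epithelium, probably explaining the stunting and jumbled retinal layers when the gene is essential. Each intervention has a second recipient that is easily overlooked.

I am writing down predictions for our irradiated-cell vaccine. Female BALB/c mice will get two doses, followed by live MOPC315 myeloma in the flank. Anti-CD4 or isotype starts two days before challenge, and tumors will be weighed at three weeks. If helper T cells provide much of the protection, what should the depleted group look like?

My targeting also rests on a lineage label, and a label tested on a few cell types promises nothing about the rest. Helper cells are my neurons or photoreceptors, and the possible second recipient is the myeloma. Losing helpers should enlarge tumors, but antibody attacking the myeloma would shrink them. Weights could rise slightly, stay put or fall, making useful cells appear irrelevant or harmful.

Analogy can't tell me what this tumor displays. It happens that MOPC315 is reported to have CD4, and that anti-CD4 slows it by an unknown amount, probably by hitting it directly. I'll therefore test the depleting clone on our stock and on tumor from untreated mice, with host lymphocytes gated out and splenocytes as positives. If both are negative, I predict heavier tumors. If either stains, I'll validate a transfer design, challenging naive recipients of negatively selected immune T cells with or without the CD4 fraction.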